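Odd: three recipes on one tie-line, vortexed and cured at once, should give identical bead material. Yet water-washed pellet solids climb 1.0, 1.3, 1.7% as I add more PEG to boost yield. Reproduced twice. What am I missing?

A tie-line fixes each phase's composition only at equilibrium. Vortexing appears to partly homogenize the phases, so an immediate cure captures something nearer the overall mixture. Pellet solids then rise roughly linearly with overall PEG, even along one tie-line.

For more of the same beads, keep the recipe fixed and make more vials, with the same mixing and a short, constant delay before curing, since long waits raise solids. To hit a target, fit solids against overall PEG, with an intercept, and interpolate.

The mechanism isn't certain, so check two recipes with equal overall PEG on different tie-lines. Their pellet solids should be similar. If not, spin down your three recipes without initiator, then compare the PEG-rich layers by dry weight and, for a thiol linker, Ellman's assay.

- If solids match but thiol climbs, suspect crosslinker partitioning, since more linker per PEG arm makes beads swell less. Adjust the linker to match your best recipe's PEG phase, keeping initiator concentration constant.
- If solids climb, the recipes aren't on one tie-line. Dextran must fall as PEG rises, and functionalized PEG can shift the phase diagram.

The fallback is to equilibrate one large batch with linker and initiator in the dark, separate the phases, and recombine them at different ratios, keeping dextran continuous. Disperse gently and recheck solids, since vortexing may remix the phases.

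Compare pellets in PBS after identical spins, too, since pellet weight includes liquid between beads, and pure water exaggerates swelling in charged networks.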